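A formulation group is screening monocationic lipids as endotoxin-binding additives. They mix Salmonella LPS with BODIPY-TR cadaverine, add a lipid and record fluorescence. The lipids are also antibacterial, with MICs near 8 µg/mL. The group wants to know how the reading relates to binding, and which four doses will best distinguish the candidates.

Let the probe give fluorescence b when all is LPS-bound and u when all is free, with u greater than b. Displacing a fraction x raises the signal by (u − b)x. This alone predicts a plateau and invites high doses.

Now suppose a fraction m of the total probe, after release, enters mixed lipid–LPS micelles, where self-quenching lowers its brightness to q. The increase becomes:

ΔF = (u − b)x − (u − q)m.

Once x levels off, any growth in m lowers the reading, so strong binding can resemble weak binding. Because mixed micelles involve LPS, neither the pure lipid's critical micelle concentration nor an LPS-free control guarantees that m is zero.

We therefore need appreciable x with little m. Displacement can be considerable at a quarter of the MIC, and decline can begin near twice the MIC, which suggests 1, 2, 4 and 8 µg/mL. Divide each ΔF by that from excess colistin, and compare equal molar doses on rising segments only.

The mechanism is unproven and the window may shift with the LPS, so first locate the maximum by titrating one lipid to 32 µg/mL under the same conditions.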